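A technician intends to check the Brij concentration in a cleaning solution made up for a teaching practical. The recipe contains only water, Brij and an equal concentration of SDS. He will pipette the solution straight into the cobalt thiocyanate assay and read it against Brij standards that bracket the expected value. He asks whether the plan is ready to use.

A hasty review would reject the reading just because two surfactant classes share a tube. Readings do fall in some estuarine water when C18 and carbon eluates are pooled before drying, which calls for assaying them separately and adding the results. Here, however, nothing is extracted or dried. The recipe also contains no cationic such as CTAC to inflate the nonionic reading, and SDS at this ratio barely affects it. He should run the assay directly, subtract the reagent blank and report the concentration from his Brij calibration.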